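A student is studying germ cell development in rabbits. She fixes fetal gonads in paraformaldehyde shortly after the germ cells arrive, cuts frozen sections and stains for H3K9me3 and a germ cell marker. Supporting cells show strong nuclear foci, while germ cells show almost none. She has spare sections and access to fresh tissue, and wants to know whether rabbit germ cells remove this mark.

**Do the supporting cells validate her negative result?**

They do not. In E11.5 mice, routine fixation can make germ cells alone appear to lack H3K9me3 that they retain.

**What should she try first?**

She should post-fix washed sections for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, instead of relying on antigen retrieval. Extra fixation preserves the mouse signal. Its benefit in rabbits is uncertain, so she should stain routine slides alongside.

**When can she report removal?**

She can do so only if the mark is also missing from both post-fixed sections and drying-down spreads of fresh nuclei.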